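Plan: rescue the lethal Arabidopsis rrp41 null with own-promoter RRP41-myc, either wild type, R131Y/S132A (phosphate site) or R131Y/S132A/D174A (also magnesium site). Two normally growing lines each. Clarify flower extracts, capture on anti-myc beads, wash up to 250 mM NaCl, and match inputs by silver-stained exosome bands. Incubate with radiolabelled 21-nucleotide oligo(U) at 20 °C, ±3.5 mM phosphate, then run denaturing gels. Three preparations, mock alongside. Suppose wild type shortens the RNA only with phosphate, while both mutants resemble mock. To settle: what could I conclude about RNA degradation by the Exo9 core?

Follow the complex out of the flower. At lysis it meets enzymes from other compartments, including organellar polynucleotide phosphorylase, which also shortens RNA when given phosphate. Phosphate dependence alone would therefore not identify the enzyme. However, a contaminant carried by the beads should appear in the mock, and one carried by the exosome should appear with the mutants. To explain your result, it would have to accompany only wild type across three matched preparations, which is unlikely.

Next come dilution, capture and salt washes, during which the mutant cores might fall apart and look inactive for the wrong reason. They would have to lose most of their functional complexes to resemble mock. Yet they rescue a lethal null and bring down comparable exosome bands after washing, so they evidently assemble and survive purification. Selective collapse during a mild 20 °C incubation is improbable, and the loss of catalytic residues explains the result directly.

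The washes also remove cellular phosphate and can strip loosely bound partners such as RRP44 and helicases. The core then meets a short, unstructured RNA that it can engage unaided. This suits your question about intrinsic activity, and the absence of shortening without phosphate shows that hydrolytic nucleases contribute little here. It does limit what you can say about the fully equipped exosome in a cell.

You could conclude that Arabidopsis Exo9 has an intrinsic, phosphate-dependent RNA-shortening activity that requires the RRP41 catalytic site, which is strong evidence for phosphorolysis. Detecting UDP release from suitably labelled RNA would confirm the chemistry directly. Because the phosphate-site mutant is already inactive, the triple mutant says nothing separate about D174. Normal growth of the mutants indicates that this activity is dispensable under your conditions, although the RRP41 protein is essential. Its natural substrates and its share of cellular RNA degradation remain open.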